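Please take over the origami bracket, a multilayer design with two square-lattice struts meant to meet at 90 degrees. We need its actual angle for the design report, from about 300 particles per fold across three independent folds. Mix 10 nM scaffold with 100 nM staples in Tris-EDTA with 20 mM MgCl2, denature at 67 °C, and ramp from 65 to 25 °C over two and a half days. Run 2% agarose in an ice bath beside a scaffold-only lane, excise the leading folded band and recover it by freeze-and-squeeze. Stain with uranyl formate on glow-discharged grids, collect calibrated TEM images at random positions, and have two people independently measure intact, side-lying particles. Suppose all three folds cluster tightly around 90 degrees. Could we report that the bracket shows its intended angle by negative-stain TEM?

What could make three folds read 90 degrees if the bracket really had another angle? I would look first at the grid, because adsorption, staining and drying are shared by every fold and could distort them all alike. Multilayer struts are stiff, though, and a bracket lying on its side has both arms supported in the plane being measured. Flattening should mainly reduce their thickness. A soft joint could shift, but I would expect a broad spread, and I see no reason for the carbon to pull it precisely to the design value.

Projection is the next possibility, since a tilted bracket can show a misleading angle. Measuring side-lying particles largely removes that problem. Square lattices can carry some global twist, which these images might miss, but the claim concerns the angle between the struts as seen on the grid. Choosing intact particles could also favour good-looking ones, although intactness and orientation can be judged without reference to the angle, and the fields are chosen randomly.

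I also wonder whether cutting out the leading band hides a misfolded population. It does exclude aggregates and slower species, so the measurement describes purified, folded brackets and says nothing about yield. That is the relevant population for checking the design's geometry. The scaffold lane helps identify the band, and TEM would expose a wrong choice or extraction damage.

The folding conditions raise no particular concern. The staple excess and magnesium are ordinary, but could the two-and-a-half-day ramp affect this measurement? Multilayer objects often finish folding within hours, and further warm incubation can let finished structures stick together as multimers and aggregates. That matters when the aim is a high monomer yield or a sample used without purification. Here we excise the leading band and need only about 300 individual particles per fold. Multimers run more slowly or stay in the well, so they cost us spare material without entering the angle distribution.

The result would therefore support a statement about purified, intact brackets lying on a stained grid. It would not establish the folding yield, show that such a long ramp is needed, or give the bracket's flexibility in solution. The proposed wording claims none of those things.

I would go ahead as planned. If all three folds cluster tightly around 90 degrees, we can report that the bracket shows its intended angle by negative-stain TEM, giving the mean, spread and particle count for each fold.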